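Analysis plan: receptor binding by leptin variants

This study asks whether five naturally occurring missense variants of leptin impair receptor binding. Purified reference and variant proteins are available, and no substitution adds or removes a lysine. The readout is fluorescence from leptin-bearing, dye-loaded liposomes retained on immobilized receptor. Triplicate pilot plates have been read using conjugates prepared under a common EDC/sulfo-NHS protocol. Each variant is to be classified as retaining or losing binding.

Classification will rest on proteins tethered at one defined position. Pilot readings will be exploratory, because random amine coupling can extinguish an active variant's signal even when its lysines match the reference. Altered yield and orientation are the likely causes, although support is limited to one protein family.

All six proteins will receive an identical terminal Avi-tag remote from the receptor interface. After BirA treatment and biotin removal, only preparations showing a near-complete neutravidin gel shift will proceed. They will be loaded onto aliquots of one purified neutravidin liposome preparation.

Titrations will begin around 1–4 nM protein with 1 µM total lipid. We will select a common molar loading that does not exceed the peak. For each protein, net signal will equal receptor-well fluorescence minus its own blocker-only fluorescence. The endpoint will be variant net signal divided by reference net signal, interpreted as relative avidity.

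A pilot negative that recovers will be attributed to attachment. Any negative not retested will be reported as "conjugate binding not detected." Affinity claims will require SPR or BLI with uncoupled leptin.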